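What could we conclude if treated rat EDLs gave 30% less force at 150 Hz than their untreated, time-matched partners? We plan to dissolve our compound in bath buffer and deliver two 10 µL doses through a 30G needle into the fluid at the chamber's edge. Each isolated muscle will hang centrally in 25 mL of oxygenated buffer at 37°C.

A needle used in just one group makes me pause, because a thin track through long cells may inactivate every cell it meets. Two lengthwise 30G passes through an EDL cost about the same 30% with no drug at all, probably in that way.

But that requires the needle to enter the muscle, and yours touches only the bath. Adding 20 µL of the same buffer to 25 mL is negligible too. If the difference is consistent across pairs, take the ordinary reading: at that concentration, the compound depresses tetanic force. Report the paired difference with its confidence interval.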